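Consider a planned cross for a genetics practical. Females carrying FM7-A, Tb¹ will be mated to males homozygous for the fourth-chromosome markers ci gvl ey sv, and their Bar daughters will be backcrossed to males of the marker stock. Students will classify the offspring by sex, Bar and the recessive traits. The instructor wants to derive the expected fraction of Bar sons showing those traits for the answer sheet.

Adult counts reflect both inheritance and survival, so the derivation needs both. Call the marked fourth m.

1. Begin with an intact balancer. Half the balancer eggs receive m, and every sperm supplies m. Given similar survival, the marked fraction of Bar sons is 1/2.

2. Now allow for the X;4 translocation that occurs in FM7-A, Tb¹, though not necessarily in every lab's stock. Ts(1) carries Bar and Tubby. Ts(4), an unmarked fourth, carries the X tip and rDNA. A mother with both pieces is Ts(1)/X; Ts(4)/m.

3. List her regular balancer eggs. Let a fraction p carry Ts(4), leaving 1 − p with m. We need not assume that p is 1/2.

4. Add a Y-bearing sperm. Ts(1)/Y; Ts(4)/m sons live and do not show the recessive traits. Ts(1)/Y; m/m sons lack essential tip genes and die. The marked fraction among surviving Bar sons is therefore 0/(p + 0) = 0, however many bottles are used. Mothers that never inherited Ts(4) contribute no regular Bar sons.

5. Add an X-bearing sperm instead. It supplies the tip, so m/m Bar daughters can live, with a relative survival v that may be below 1. For the mothers in step 2, the marked fraction of Bar daughters is v(1 − p)/[p + v(1 − p)], which exceeds zero.

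6. Turn this difference into a test. Run both crosses in advance with several mothers, ideally beside another balancer, and score about 50 Bar sons. With an intact balancer, the chance of finding no marked son is about (1/2)^50, which is negligible. Marked Bar sisters confirm that the markers went in and can be scored.

If roughly half the Bar sons are marked, put 1/2 on the answer sheet. If none are but some sisters are, assume the translocation. Flies with normal X chromosomes can carry Ts(4) unnoticed, so run the practical with another X balancer and fresh fourth chromosomes.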